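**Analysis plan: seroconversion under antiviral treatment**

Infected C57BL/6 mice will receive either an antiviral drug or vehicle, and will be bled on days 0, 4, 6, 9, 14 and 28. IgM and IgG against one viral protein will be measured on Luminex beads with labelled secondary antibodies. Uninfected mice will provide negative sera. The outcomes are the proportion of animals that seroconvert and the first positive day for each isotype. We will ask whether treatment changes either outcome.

**Preparation.** All sera will be heated once at 56°C for 30 minutes and assayed at 1:20. In this system, unheated serum at that dilution reads roughly two- to tenfold low, so weak IgM is missed while strong samples and controls remain positive. A drug that merely reduces the response could then appear to delay or prevent seroconversion. Higher dilution will not be used as a substitute, because it restores abundant IgG, fails to restore weak IgM and further reduces early IgG.

**Thresholds.** IgM and IgG will each have a cutoff derived from uninfected sera, identically heated and diluted. Historical unheated cutoffs will be excluded, as heating raises cutoffs and the lower values would risk false seroconversions.

**Assay check.** Because results differ between laboratories, early bleeds and negatives will first be run on one plate, heated at 1:20 and unheated at our standard dilution. Better separation from matched negatives after heating will indicate that the standard preparation loses sensitivity.

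**Comparison.** Both outcomes will be compared between arms using the heated measurements and their isotype-specific cutoffs.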